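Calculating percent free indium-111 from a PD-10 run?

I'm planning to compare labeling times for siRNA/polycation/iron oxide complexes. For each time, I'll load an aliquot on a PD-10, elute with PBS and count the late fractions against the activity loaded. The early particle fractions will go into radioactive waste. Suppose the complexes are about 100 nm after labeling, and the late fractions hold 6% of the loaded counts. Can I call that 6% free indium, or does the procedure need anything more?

Yes, with the usual counting corrections, that is 6% free indium as measured by the column.

There is extra work when a PD-10 is used to prepare such complexes for injection. With one PEG-coated iron oxide formulation bearing nonradioactive indium, the pool eluted in PBS contains micron-scale aggregates, so it is passed through a 0.22 µm membrane and dosed from the concentration measured afterward. Your particle fractions are going to waste, however. Your answer comes from the small species eluting later, which leaves you nothing to filter and no dose to calculate.

1. Equilibrate the column with PBS. Establish where unbound indium elutes by running it in the same labeling mixture without particles, and check that it is recovered in your collection window.

2. Determine the activity loaded. You can count an equal aliquot as a standard and allow for any residue in the transfer tube and tip.

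3. Apply the sample and collect equal fractions, continuing until the late peak has returned to background. Keep the early particle peak separate.

4. Count the late fractions and the standard with the same energy window, tube type and fill volume, staying within the counter's linear range.

5. Subtract background and correct all counts to one reference time. Indium-111 has a half-life of about 2.8 days.

6. Calculate percent free indium as 100 × summed late-fraction counts ÷ loaded counts.

7. Repeat for each labeling time, keeping the load volume and collection window the same.

Subtracting your result from 100 gives everything outside the late fractions, including any activity held on the column, so report the number as the free fraction you measured. Discard the particle fractions as planned and compare your labeling times on that percentage.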